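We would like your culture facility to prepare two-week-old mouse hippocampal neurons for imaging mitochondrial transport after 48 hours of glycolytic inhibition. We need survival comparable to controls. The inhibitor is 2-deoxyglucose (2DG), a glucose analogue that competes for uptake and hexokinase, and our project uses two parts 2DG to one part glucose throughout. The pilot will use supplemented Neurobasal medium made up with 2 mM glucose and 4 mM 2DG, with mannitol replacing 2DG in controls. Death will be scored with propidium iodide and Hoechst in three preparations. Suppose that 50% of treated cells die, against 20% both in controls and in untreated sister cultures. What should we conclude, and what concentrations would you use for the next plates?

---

The excess death, if consistent across the three preparations, belongs to the 2DG condition. Mannitol matches the added osmoles, and controls survive as well as untreated sisters, so neither the medium change nor 2 mM glucose alone explains it. The tempting inference is that neurons cannot tolerate this ratio for 48 hours, and that both sugars should be lowered.

However, a ratio fixes the competition between the sugars without fixing the glucose supply. From general knowledge, standard Neurobasal contains 25 mM glucose, and the main neuronal transporter is half saturated at around 1 to 2 mM. Assuming similar affinities for both sugars, the pilot allows roughly 27% of maximal glucose uptake, whereas a fivefold increase in both allows about 32%. Halving both gives only about 22%. Scaling down would therefore deepen the shortage.

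Consumption could widen this modest difference. A culture can use a substantial share of 2 mM glucose in two days, while phosphorylated 2DG is largely a dead end and its removal from the medium is probably more limited. The actual ratio may thus climb well beyond two to one. Healthy controls do not exclude this, because their remaining glucose faces no competitor. A larger reservoir would hold the intended ratio more steadily.

The argument against scaling up is that 2DG also traps phosphate and disturbs protein glycosylation. These remain risks, but with uptake already near saturation and glucose rising in step, intracellular exposure should increase far less than the nominal dose. Osmotic load is a better reason for restraint, since 25 mM glucose would require 50 mM 2DG. An intermediate pair stays close to the total sugar in ordinary medium.

The pilot therefore shows that this formulation is toxic, without establishing that the ratio is unusable. The next plates should receive 10 mM glucose and 20 mM 2DG, with 20 mM mannitol replacing 2DG in controls. Improved survival is more likely than not, although full rescue is uncertain. Lactate release should be measured on those plates to confirm that glycolysis remains inhibited.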